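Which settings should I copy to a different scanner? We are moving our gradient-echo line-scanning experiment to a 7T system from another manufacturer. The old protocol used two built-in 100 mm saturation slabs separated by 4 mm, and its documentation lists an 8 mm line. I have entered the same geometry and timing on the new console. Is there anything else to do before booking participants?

Changing manufacturer probably changes the saturation pulse, whose soft edges can leave a line far wider than the gap. Some systems give around 8 mm with your spacing, while others require overlapping slabs.

Measure cross-line profiles on phase-encoded images at functional timing, against an unsaturated reference. Begin at +4 or +5 mm and step downward, entering overlap only while sufficient centre signal survives, since narrowing also suppresses the line. Choose the narrowest profile with adequate temporal SNR and report that width. For about 4 mm, you would need thin, sharp inner bands plus thick outer ones.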